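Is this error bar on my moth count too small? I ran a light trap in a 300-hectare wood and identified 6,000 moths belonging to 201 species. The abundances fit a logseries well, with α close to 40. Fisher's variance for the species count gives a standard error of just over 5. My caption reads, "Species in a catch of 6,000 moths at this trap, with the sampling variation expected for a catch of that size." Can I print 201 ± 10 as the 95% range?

Best answer: Yes, that calculation suits your caption.

Fisher's variance causes trouble when someone projects from a small sample to the species total of a much larger area and then evaluates the variance at that larger size. It levels off near α ln 2, so it never registers that most of the area went unsampled. Such a total needs a variance that includes the unseen species and the uncertainty in the fitted parameters.

Your number, however, describes a catch of 6,000 moths, and you identified 6,000 moths. The 300 hectares never enter the calculation, and you are adding no unseen species. Sampling variation in a count at the size actually collected is what the classical formula is for.

Since your catch is much larger than α, the limiting value is a good approximation. The variance is about 40 × 0.693 = 27.7, the standard error is about 5.3, and multiplying by 1.96 gives about 10. Print 201 ± 10, mention the logseries assumption, and keep the caption as written.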